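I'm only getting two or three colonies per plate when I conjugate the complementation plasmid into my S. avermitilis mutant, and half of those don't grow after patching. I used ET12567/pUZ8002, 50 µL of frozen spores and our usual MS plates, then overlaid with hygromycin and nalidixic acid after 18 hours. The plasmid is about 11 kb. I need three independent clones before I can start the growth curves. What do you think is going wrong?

Most likely you have low transfer combined with leaky hygromycin selection, so some of those colonies are background. S. avermitilis is often a less efficient recipient than S. lividans, but 11 kb should be manageable.

I'd tackle spore numbers and mating conditions first. Titre the stock, since 50 µL could contain very few viable spores if your mutant sporulates poorly. Use about 10⁸ per plate, preferably fresh, and compare ten minutes at 50 °C with no heat shock. Harvest 10 mL of donor at OD 0.4 to 0.6, wash twice, and mate on well-dried MS containing 10 mM MgCl₂. If your usual plates lack magnesium, that's the easiest fix.

Next, check selection. A typical overlay gives 50 µg/mL hygromycin across the whole agar volume, or 1.25 mg per 25 mL plate. Spread it evenly, and use low-salt media because salt weakens hygromycin. That also applies to the donor, which can lose the plasmid under weak selection in ordinary LB. Real exconjugants can fail if picked too small, so wait seven to ten days and patch onto MS with nalidixic acid, both with and without hygromycin. Growth only without it suggests escapes or plasmid loss, while growth on neither suggests donor colonies or too little inoculum.

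The third possibility is that the insert is harmful, especially on a multicopy vector or under a strong promoter. To separate these causes, mate both the empty vector and your construct into the mutant and wild type, and overlay a spores-only plate. Colonies on that plate mean leaky selection. If only the construct does badly, use an integrating vector with the native promoter. If only the mutant does badly, try young mycelium. If everything is poor, remake the donor.

You can probably get there by scale alone, since ten plates at your present rate should yield ten or more survivors. Set up at least three separate matings so the clones are independent, then streak to single colonies and confirm by PCR, including the survivors you already have.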